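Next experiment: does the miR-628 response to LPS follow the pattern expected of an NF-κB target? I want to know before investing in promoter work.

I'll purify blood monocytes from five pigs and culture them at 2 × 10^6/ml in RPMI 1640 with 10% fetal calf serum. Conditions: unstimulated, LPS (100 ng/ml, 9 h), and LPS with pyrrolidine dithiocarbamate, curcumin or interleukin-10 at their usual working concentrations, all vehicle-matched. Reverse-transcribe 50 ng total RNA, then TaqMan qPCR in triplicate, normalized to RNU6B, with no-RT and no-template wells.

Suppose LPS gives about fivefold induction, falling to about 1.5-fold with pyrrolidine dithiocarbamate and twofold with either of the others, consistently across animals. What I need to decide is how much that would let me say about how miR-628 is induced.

All three treatments dampen NF-κB-dependent responses, by different routes. Could they simply be lowering all microRNAs by harming the cells? Equal RNA input and RNU6B normalization correct for cell loss, and most mature microRNAs turn over too slowly for the pool to collapse in 9 h. A general block on transcription could still blunt a new response, which is conceivable for the two chemicals. But interleukin-10 is a physiological signal that neither poisons monocytes nor shuts down their RNA synthesis at working doses, and it gives nearly the same reduction. General toxicity is therefore a poor explanation for the pattern.

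The effect is substantial: about 75 to 90% of the rise above baseline is lost, consistently across five pigs. None of these agents acts solely on NF-κB, and whether regulation is direct is the question for the promoter experiments.

I could say that LPS induces miR-628 in pig monocytes with the inhibitor sensitivity expected of an NF-κB target. That is enough to go ahead with the promoter work.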